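Watch nitrite accumulate in a culture of ammonia-oxidising archaea, and you might conclude that the microbes are still multiplying. They may have stopped. Given extra ammonium without extra pyruvate, they can level off early while still making nitrite, probably because the pyruvate is spent removing the peroxide they generate.

Raising a workload can exhaust a supporting ingredient, and a convenient signal can keep climbing regardless.

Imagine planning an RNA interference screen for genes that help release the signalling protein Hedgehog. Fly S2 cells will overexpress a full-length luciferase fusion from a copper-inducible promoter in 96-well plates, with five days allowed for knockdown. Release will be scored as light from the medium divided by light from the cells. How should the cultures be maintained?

These cells also face extra work, with a readout that could conceal an unmet need. Forced expression is their ammonium, and cholesterol their pyruvate, although the chemistry differs: Hedgehog consumes cholesterol while cutting itself into its mature form, and insects make no sterols. Cellular light resembles the nitrite, since uncut protein glows too, while remaining stuck inside. Release would read low, leaving less room to detect hits, and Hedgehog's fatty anchor would seem the obvious culprit.

Serum cannot be trusted to meet this demand. Adding cholesterol to complete medium increases both cutting and secretion of the full-length fusion, with no such boost for HhN, a shortened, anchorless version.

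Before screening, test water-dispersible cholesterol in complete Schneider's medium at zero, half, one and two times the supplier's strength. Blot the cells, and choose the lowest well-tolerated dose at which the cleaved share stops rising. Keep it in every well through the five days and the induction that follows.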